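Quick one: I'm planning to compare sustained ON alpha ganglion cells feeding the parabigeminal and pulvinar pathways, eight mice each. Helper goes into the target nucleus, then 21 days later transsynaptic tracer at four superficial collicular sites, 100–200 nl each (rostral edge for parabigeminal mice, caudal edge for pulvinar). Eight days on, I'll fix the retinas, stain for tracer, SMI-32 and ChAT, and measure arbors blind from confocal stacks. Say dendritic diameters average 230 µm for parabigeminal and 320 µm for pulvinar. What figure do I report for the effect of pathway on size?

If I imagine reporting 90 µm and being wrong, despite good helper placement, clear cell identification and blind measurement, I have to look for something settled before the retinas were stained. The tracer placement stands out, because it is rostral in one group and caudal in the other.

The colliculus is retinotopic. Its rostral edge receives input from temporal retina, and its caudal edge from nasal retina. The parabigeminal cells will therefore be temporal and the pulvinar cells nasal. Would that matter enough? Position would need to produce about a 1.4-fold difference in diameter. Mouse sustained ON alpha cells have a pronounced gradient along exactly this axis, with small, densely packed arbors temporally and much larger ones nasally. As a rough estimate, diameters run from around 200 µm to well over 300 µm. That matches both the direction and the size of the supposed result, so I could get these means even if both pathways sampled the very same population.

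SMI-32 and ChAT would not reveal the problem, because the cells really are the same type. Eight mice per group would simply reproduce it. Nor can I count on adjusting for position afterwards, since injections at opposite edges leave little or no retinal overlap from which to separate position and pathway.

I wouldn't report any figure as the effect of pathway. The 90 µm difference, about 39%, describes temporal parabigeminal-labelled cells versus nasal pulvinar-labelled cells, and retinal location probably explains much or all of it. I would inject the same collicular coordinates in both groups, preserve retinal orientation, map every cell and compare diameters at matched positions. If the tissue already existed, I would compare each labelled cell with dye-filled sustained ON alpha neighbours to see whether it departed from the local size.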